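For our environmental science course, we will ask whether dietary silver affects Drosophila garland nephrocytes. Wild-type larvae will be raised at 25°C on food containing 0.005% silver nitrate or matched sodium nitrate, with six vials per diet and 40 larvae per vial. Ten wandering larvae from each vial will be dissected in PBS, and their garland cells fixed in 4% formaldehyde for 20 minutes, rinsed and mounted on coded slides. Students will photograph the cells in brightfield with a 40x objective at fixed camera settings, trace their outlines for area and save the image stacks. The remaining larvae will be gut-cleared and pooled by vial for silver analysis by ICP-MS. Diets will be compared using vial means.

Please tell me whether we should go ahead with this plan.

The design is sound in its essentials. Sodium nitrate accounts for the anion, vial means respect the fact that larvae share food, and gut clearing keeps a recent meal from passing for absorbed silver. This dose should leave plenty of larvae to dissect. Silver may slow development, but collecting at wandering largely prevents younger cells from being mistaken for stunted ones.

Garland cells sequester ingested silver, so the treated cells will probably contain brown granules, and students may guess the diet despite the codes. Dark cells could also be traced more generously than pale ones. I think this risk is modest, because these large, rounded cells should have visible margins on either diet, and the saved stacks allow doubtful outlines to be revisited. The granules are useful too, since they would point to uptake by the nephrocytes themselves, which whole-larva ICP-MS cannot show. Fixation shrinkage should be similar in both groups and is unlikely to create a difference.

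My main reservation concerns what smaller cells would mean. Larvae that eat less or grow poorly on silver can reach wandering at a smaller size, and garland cells, which enlarge during larval life without dividing, would probably be smaller with them. Reduced area alongside high silver content would then look the same whether the nephrocytes were particularly affected or the whole animal was undersized. I am unsure whether this dose will reduce growth appreciably, but nothing currently recorded would reveal it, and dissection destroys the evidence.

I recommend going ahead, with the addition of weighing each vial's ten larvae together, rinsed and blotted, just before dissection. Plot mean cell area against mean larval mass for the twelve vials. An area difference at similar mass would support an effect on the nephrocytes, whereas a parallel fall in both should be reported as possibly reflecting general growth.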